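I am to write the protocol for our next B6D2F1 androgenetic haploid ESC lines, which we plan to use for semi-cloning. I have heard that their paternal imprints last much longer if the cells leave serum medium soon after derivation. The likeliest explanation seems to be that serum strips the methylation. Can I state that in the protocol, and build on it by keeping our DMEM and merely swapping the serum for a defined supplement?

No, I can only call serum a suspect. H19 and IG-DMR methylation does fade in serum a2i/LIF, and an early move to N2B27 preserves it to about passage 60. But that move also changes the basal medium and supplements, so my shortcut might miss what matters. Nor can I begin in N2B27, where outgrowths can't be passaged. I'll specify feeders and a2i/LIF throughout, derivation in DMEM with 15% serum, and a complete, permanent change to serum-free N2B27 after one or two passages.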